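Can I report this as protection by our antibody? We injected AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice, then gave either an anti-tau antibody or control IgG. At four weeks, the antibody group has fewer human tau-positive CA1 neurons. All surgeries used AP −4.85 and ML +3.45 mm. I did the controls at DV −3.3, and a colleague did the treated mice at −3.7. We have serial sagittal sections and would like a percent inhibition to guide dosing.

You cannot get percent inhibition from these groups, because depth alone could produce your result. Wfs1-Cre gives CA1-selective spread at DV −3.3. At −3.7, tau goes to the dentate gyrus and CA1 labeling weakens. If you count only CA1, a change of destination looks like protection.

Have someone map the injection centers and ventral extents, blind to treatment and hippocampal signal. Then score both CA1 and dentate from about 0.9 to 3.2 mm lateral. Count somata with at least double the human tau signal of negative neurons in that image, and divide by subfield area. A dentate density above the CA1 density would fit ventral placement, and would not mean that Cre specificity failed.

Since depth and treatment coincide completely, no statistical adjustment will separate them. Repeat with both arms at −3.3, randomized across surgeons. Using verified dorsal placements, calculate inhibition as 100 × (1 − mean treated CA1 density / mean control CA1 density).

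The depth effect is only lightly documented, so first check both sites in your mice with a Cre-dependent reporter.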